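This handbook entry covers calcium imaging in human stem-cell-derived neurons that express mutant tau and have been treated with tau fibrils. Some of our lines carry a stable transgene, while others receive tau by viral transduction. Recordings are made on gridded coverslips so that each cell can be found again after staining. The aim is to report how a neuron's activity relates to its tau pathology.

A quick comparison of extracted AT8-positive and AT8-negative cells could understate dysfunction by counting affected neurons as controls. Extraction can mask widespread seed-induced staining in P301S transgenic mouse neurons. That evidence is narrow and labs' findings differ, so validate each human line.

1. Fix seeded and unseeded mutant-tau cultures in 4% paraformaldehyde, then permeabilise and stain for AT8 and a neuronal marker. Fixing first retains soluble tau.
2. Record mutant and wild-type cultures with and without seeds, to distinguish seeding effects from genotype effects.
3. If pilot AT8 distinguishes seeded cultures, score unextracted cells blind as inclusion-bearing, early-pathology or apparently unaffected. Inspect neurites too, starting with thresholds at the unseeded mutant cultures' 95th to 99th percentiles. This helps keep faintly affected cells out of the controls.
4. If AT8 is high regardless, score only inclusions, blind, using MC1, pFTAA or extraction. Viral overexpression alone can raise AT8, making an early class uninterpretable.
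5. Compare classes within coverslips at several thresholds, because the cutoffs are unvalidated.
6. Always compare negative neighbours with unseeded mutant-tau neurons, because undetected pathology or network effects may impair them.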